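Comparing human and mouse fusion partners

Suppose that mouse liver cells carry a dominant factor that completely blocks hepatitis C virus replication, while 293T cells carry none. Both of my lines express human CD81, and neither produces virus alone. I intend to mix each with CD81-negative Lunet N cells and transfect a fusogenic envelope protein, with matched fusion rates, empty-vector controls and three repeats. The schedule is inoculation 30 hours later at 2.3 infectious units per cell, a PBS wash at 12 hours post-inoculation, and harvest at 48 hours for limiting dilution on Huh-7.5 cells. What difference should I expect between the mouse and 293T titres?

Your design depends on which cells can both admit and replicate the virus. Lunet N cells, fused to each other or unfused, lack CD81, and the partners produce nothing alone. Productive infection should therefore be confined to heterokaryons, and every mouse heterokaryon contains the inhibitor. Thirty hours should allow substantial cytoplasmic mixing before inoculation.

The step most likely to blur this is the PBS wash, because virus sticks to cells and plastic, and Huh-7.5 cells will score any surviving input. As a rough example, 200,000 cells receive about 500,000 infectious units. If 0.1–1% remains after washing, that leaves 500–5,000, and decay at 37°C over the experiment should reduce it to tens or perhaps low hundreds. That could conceal a very weak yield, but a few thousand productive heterokaryons should exceed it. Your empty-vector wells measure this floor, along with any rare entry into Lunet N cells. Several gentle washes will lower it without stripping off the loosely attached 293T cells and syncytia.

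The transfection and fusogen could also stress cells or induce interferon, lowering output regardless of species. To erase the contrast, they would have to suppress the 293T cultures almost completely. That is unlikely with healthy syncytia, since Huh-7 derivatives and 293T cells respond weakly to transfected DNA. Such an effect in the mouse partner could mimic restriction in a real unknown, but it cannot reverse the outcome under your assumption.

Expect the mouse fusions to give titres at their empty-vector background or below detection, and the 293T fusions to give a modest but clearly higher titre. My rough estimate is a gap of tenfold to a hundredfold, set by heterokaryon yield and the assay floor. Report each against its own empty-vector control, and treat the fold difference as a lower bound on the restriction, since a complete block need not read as zero.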